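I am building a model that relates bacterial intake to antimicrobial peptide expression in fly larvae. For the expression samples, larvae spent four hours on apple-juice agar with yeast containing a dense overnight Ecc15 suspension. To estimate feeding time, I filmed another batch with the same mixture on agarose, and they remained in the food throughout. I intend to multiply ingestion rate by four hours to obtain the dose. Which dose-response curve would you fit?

Your feeding times come from agarose, but your expression samples come from apple-juice agar. Larvae stay in Ecc15 food on the first surface and can start leaving within minutes on the second. Stationary-phase cells apparently need nutrients from the plate to produce aversive cues, even when surrounded by yeast. Assuming four hours of feeding could therefore greatly overstate the dose.

Film again on apple-juice agar, matching the density, patch age and larval stage of your expression experiment. Alongside, run patches rested for 30 minutes on apple-juice agar and on agarose, plus clean yeast on apple-juice agar. Use at least 40 rinsed larvae per dish in darkness, with triplicates on three occasions.

Plot the fraction on the food against time for the matched condition. The area under that curve is the mean residence time, which should replace your four hours. Residence does not guarantee feeding, so check ingestion on that surface too. Choose a curve only after plotting expression against these revised doses, since denser patches may be abandoned sooner.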